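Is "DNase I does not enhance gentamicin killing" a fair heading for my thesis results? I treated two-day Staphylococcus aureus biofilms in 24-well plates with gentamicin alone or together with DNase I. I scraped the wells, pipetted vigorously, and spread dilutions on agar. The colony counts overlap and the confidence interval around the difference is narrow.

That heading goes beyond your data. Pipetting leaves staphylococcal aggregates, each counted once. If DNase loosens them, fewer survivors can produce just as many colonies, however narrow your interval.

Test DNase without gentamicin against vehicle, looking for increased counts, and examine every group's plating suspension microscopically. If clumps differ, remove the antibiotic and briefly digest all groups to matching particle sizes, verifying that digestion itself is harmless. Equal counts then mean no detectable extra killing. Meanwhile, use "Recoverable CFU did not differ" and mention masking as an untested possibility.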